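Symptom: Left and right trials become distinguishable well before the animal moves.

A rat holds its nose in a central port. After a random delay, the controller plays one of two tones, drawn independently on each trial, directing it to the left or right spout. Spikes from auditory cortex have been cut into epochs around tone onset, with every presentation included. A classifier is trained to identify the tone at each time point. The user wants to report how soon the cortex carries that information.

Likely cause: This is an ordinary sensory response, and the standard analysis applies.

Early decoding deserves suspicion when epochs are aligned to an action whose moment the animal chose. Such epochs keep only the occasions when a neural state ended in action, and slow activity carries the class difference backward in time. The apparent lead can then reflect the signal's relaxation time. That situation requires windows sampled without regard to the action and a null model with matching dynamics.

Here, time zero is a tone scheduled by the controller. The rat's neural state determines neither which tone plays nor which presentations enter the analysis, and the question concerns activity after the tone. The selection that creates a misleading lead is absent.

Action:

1. Check the event markers against actual sound onset and correct any fixed speaker delay.

2. Count spikes in short bins, stamping each bin with its end time. Use only causal smoothing so that later spikes cannot leak into earlier estimates.

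3. Keep the tone as the label, including on trials where the rat went to the wrong spout or did not respond.

4. Train a classifier for each bin and test it on held-out blocks of trials. Fit scaling and any neuron selection on training data alone.

5. Permute the tone labels and repeat the analysis many times. Save the highest accuracy across bins from each permutation, and use the 95th percentile of those maxima as the threshold.

6. Confirm that accuracy before the tone is consistent with chance. If it is not, inspect timestamps, smoothing and leakage between training and test sets.

7. Report the first bin after the tone that exceeds the threshold, with uncertainty obtained by resampling sessions or animals.

Describe the result as the time by which tone identity becomes detectable in these neurons. Give the bin width and the numbers of trials and neurons, since these affect how soon a weak response can be detected.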